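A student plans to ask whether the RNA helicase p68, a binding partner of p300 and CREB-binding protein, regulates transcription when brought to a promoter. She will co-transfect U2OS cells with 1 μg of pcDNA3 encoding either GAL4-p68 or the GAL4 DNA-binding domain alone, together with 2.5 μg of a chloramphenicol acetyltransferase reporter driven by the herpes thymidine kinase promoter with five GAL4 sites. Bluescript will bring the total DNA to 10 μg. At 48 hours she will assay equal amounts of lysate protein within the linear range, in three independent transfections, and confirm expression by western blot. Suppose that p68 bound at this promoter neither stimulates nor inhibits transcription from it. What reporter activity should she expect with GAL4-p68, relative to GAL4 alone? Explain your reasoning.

Her assay responds to the amount of chloramphenicol acetyltransferase accumulated in the transfected cells. Although p300 and CREB-binding protein are also acetyltransferases, they act on protein lysines and will not meaningfully acetylate chloramphenicol. If tethered p68 does nothing, the thymidine kinase promoter will still give its ordinary basal activity, so any difference would have to arise away from the promoter.

The most plausible route is squelching, in which excess GAL4-p68 binds p300, CREB-binding protein or other factors and withholds them from the reporter. The GAL4 domain alone would not reproduce this. For a substantial fall, though, the fusion would have to capture much of a cofactor pool on which this promoter depends. Endogenous p68 is already abundant, and being a binding partner does not imply the tight sequestration seen with something like adenovirus E1A. The promoter is driven mainly by Sp1 and CCAAT-binding factors, with no strong induced activator placing heavy demands on those co-activators. With the expression plasmid making up a tenth of the DNA, a small shift is possible, but I would not predict a large one.

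Equal lysate protein does not correct for transfection efficiency, but both conditions contain the same amounts of vector, reporter and total DNA. Promoter competition and DNA uptake should therefore be similar, leaving scatter with no particular direction.

She should expect GAL4-p68 to give about the same activity as GAL4 alone, a ratio near 1, or roughly 100%, with both clearly above assay background. If she instead finds a reproducible several-fold change, that would argue against p68 being inert there, and a reporter lacking GAL4 sites would confirm whether the effect requires tethering.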